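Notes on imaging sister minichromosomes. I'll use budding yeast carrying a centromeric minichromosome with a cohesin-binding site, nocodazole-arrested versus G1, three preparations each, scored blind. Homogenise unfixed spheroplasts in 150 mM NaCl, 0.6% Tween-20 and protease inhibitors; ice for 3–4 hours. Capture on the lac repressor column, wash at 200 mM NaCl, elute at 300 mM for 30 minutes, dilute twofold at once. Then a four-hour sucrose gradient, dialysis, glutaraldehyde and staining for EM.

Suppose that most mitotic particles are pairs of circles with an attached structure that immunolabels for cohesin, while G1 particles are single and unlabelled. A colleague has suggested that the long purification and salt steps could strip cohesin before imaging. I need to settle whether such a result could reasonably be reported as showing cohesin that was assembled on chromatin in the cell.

Cohesin holds sister DNAs by enclosing them in a protein ring. Loading normally needs the Scc2–Scc4 loader and ATP, and cohesion is established during replication. Once entrapped, a circular minichromosome has no end for the ring to slide off, so release requires the ring to open or the DNA to break. This association tolerates salt well above 300 mM, whereas loosely bound protein tends to wash away. Cold and protease inhibitors help keep the ring intact.

Could the hours without fixation still strip some cohesin? They could, but loss would turn labelled pairs into unlabelled single circles, making the mitotic sample look more like G1. It cannot create labelled pairs. To spoil the experiment, stripping would have to leave little to see, and in the supposed result most mitotic particles are still paired and labelled. The G1 particles go through the same steps, so handling alone does not produce that appearance.

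For the claim to be wrong, cohesin would instead have to join the circles after lysis. That would mean efficiently pairing scarce minichromosomes in an ice-cold, diluted extract, tightly enough to survive the wash, elution and gradient. This is implausible, and those steps favour stable complexes over casual sticking. Glutaraldehyde is added only after purification, when little free cohesin remains to be crosslinked on.

So yes, the result can reasonably be reported as showing cohesin that was assembled on chromatin in the cell and stayed with the sister minichromosomes through isolation. I'll keep the protocol and report the paired and labelled fractions from the blind scoring for each of the three preparations per arrest, describing the structures as the cohesin retained through purification. Any losses would mean that the images understate how much was there in the cell.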